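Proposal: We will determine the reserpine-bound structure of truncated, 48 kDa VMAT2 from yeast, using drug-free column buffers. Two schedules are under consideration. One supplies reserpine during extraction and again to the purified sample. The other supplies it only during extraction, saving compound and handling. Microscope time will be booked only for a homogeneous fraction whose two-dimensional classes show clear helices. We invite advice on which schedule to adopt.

Review: The obvious objection is that so small a protein will align poorly, but your requirement for detailed classes already protects the microscope time.

My concern is that the shorter schedule takes a sample's history as evidence of its final contents. An inhibitor that hardly ever leaves its target in an energized membrane may behave differently once that membrane is broken and dissolved. Choosing the best-looking particles doesn't choose the occupied ones.

VMAT2 extracted with reserpine can emerge from drug-free columns empty and lumen-facing. We don't know whether the drug is lost or never binds, and findings vary among groups. Early reserpine can also move some of the transporter into a complex with host cytochrome c oxidase. That fraction could pass your screen beautifully and be taken for a drug-bound oligomer, although the shift is proof of neither binding nor oligomerization.

Please adopt the two-dose schedule. Reserpine can bind purified VMAT2 without a proton gradient, so make the main dose 100 µM, in molar excess, for two hours on ice after purification. Judge the early dose separately, by comparing size-exclusion profiles from extractions with and without it. Examine any larger species for yellow colour and extra bands, and identify it by mass spectrometry against the yeast proteome. If it is homogeneous, its mass may help alignment. Finally, budget for grids with and without the second dose, and let pocket density decide whether reserpine goes into each model.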